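Guanidine extraction is meant to recover scarce malaria DNA from dried blood. Extending the hot lysis overnight can lose that DNA, for unknown reasons, even as recovery of the human control DNA improves. The failure then passes for a true negative.

Auxin-triggered degradation is meant to clear a chosen protein from yeast. Very high receptor levels can clear it less completely than moderate ones, possibly because spare receptors bind the target and the disposal machinery separately. Both methods have a setting beyond which extra effort costs output.

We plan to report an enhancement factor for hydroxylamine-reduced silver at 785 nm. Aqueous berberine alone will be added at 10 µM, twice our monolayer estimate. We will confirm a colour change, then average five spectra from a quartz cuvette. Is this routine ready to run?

It picks a forceful setting without trying a gentler one, and so risks overshooting.

| Role | Earlier cases | Silver |
|---|---|---|
| Drive | Lysis time, receptor level | Berberine dose |
| Output | Parasite DNA, protein removal | SERS signal |
| False comfort | Human control | Colour change |

The enhancement will be understated, both through weaker signal and through counting unadsorbed molecules.

Revise the dose. Berberine's signal peaks near 1 µM, falls severalfold at 10–100 µM, and disappears at 0.1 µM. Monolayer estimates span the whole peak, and overdosed colloid still aggregates. Dilute 20 µM stock twentyfold into colloid, measure immediately, and judge aggregation by the strength of the extinction band near 700 nm.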